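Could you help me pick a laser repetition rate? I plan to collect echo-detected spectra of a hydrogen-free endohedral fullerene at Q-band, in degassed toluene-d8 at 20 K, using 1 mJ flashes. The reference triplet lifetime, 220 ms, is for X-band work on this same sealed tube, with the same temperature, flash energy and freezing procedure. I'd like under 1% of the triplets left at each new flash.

Laser heating is what most people would ask about, but your flashes are no stronger than those behind the reference value.

A borrowed lifetime this long does make me check where it comes from. Decay rates add, so with a total of just 4.5 s⁻¹, a small contribution from the surroundings counts. Going from ordinary to deuterated toluene can lengthen such a lifetime by perhaps a third, even for a hydrogen-free molecule, probably because C–D vibrations accept its energy less readily.

For that to upset your timing, however, the glass must differ between the reference and the experiment. Yours is the same tube, frozen the same way, so whatever deuteration does is already included in the 220 ms.

Use that number as it stands. For a surviving fraction r, the limit is f ≤ 1/[τ ln(1/r)], which comes to 0.99 Hz for 1%. Set the laser to 0.9 Hz and collect your spectra.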